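Digesting proteins from stained tissue sections is meant to supply peptides for mass spectrometry. Yield falls sharply, however, if the preparatory reduction and alkylation are done in the crude extract, probably because the stain eosin is still present. Washing the proteins on beads first restores it.

Rapid nanopore library preparation has a related weakness. Pipetting in more extract to reach the recommended DNA mass also adds more elution buffer, and one such buffer reportedly inhibits the reaction, possibly through its azide. Capping the volume is the advised defence. Each reaction receives the whole sample, including ingredients that work against it.

**Worked case**

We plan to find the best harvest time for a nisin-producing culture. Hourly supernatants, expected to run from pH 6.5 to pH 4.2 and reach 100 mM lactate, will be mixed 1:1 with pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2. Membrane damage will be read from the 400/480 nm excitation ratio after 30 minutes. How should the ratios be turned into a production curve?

Unpurified liquid fills half of each well, and its other contents can weaken the response being measured. Acid and lactate correspond to the eosin and the elution buffer, and they accumulate along with the product. Late samples can dim pHluorin2 and abolish both excitation peaks in spite of the MES. The mechanism is unknown and, unlike a lost yield, the error can run either way, so the curve could point to the wrong hour.

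No washing or volume cap is called for here. Bring every time point to pH 6.2 with NaOH, and record 520 nm emission, F, after excitation at 400, 440 and 480 nm. Where F440 is not below the mean of the others, check the pH and retest. For valid wells, take R = F400/F480 and plot percent intact, 100 × (R − Rpermeabilized)/(Rmedium − Rpermeabilized), using 10 µg/mL nisin and sterile medium as the two controls. Because the response saturates, compare time points near 0% by serial dilution in medium at pH 6.2, and harvest when the greatest dilution still gives 50% intact or less.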